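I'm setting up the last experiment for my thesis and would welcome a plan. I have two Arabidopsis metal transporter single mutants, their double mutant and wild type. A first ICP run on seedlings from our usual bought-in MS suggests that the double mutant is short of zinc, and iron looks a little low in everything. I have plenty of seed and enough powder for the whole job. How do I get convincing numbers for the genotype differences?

Most people would add replicates using the same tub. However, bought MS can contain citrate, which is not in the standard recipe. At about 50 µM, this chelator can lower seedling iron and make genotypes diverge in zinc. Replication would only measure that medium-dependent result more precisely.

1. Most importantly, prepare your baseline from separate salts. All amounts are final mg per litre.
   - Use NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and separately dissolved CaCl₂·2H₂O 440.
   - From 1000× stocks, add H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.
   - From a 100× stock stored dark, add FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.

2. Confirm that other additives are citrate-free. Divide every batch three ways and add 100 mM citrate at 0, 0.5 or 1 mL per litre for 0, 50 or 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.

3. Include your powder as a fourth medium. Request its complete ingredients, because elemental analysis cannot detect citrate.

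4. Sow all four genotypes on every medium. At precisely ten days, harvest three or more replicates of around 200 seedlings each. Sample again later if you can, since older seedlings may differ even without citrate.

5. Express each mutant's zinc and iron relative to wild type on the same medium, then test the genotype-by-citrate term in a two-way ANOVA. Unchanging ratios suggest citrate is unimportant here. If the powder and baseline disagree, see whether matching the powder's citrate level reproduces its result.

6. State the medium source and citrate level in your thesis. Keep any citrate-dependent deficit as a conditional phenotype, which the baseline alone could have missed.

Support for this effect comes from a single mutant, so yours may behave differently. Its site of action and relevance in soil remain unknown.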